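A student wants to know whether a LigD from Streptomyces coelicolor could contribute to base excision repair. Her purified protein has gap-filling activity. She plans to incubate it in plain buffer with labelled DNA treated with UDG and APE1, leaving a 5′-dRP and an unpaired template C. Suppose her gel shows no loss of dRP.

Would this rule out a lyase?

No. B. subtilis LigD looks inactive on such a gap unless it can fill it, although its lyase chemistry requires neither metal nor nucleotide.

Must her enzyme behave likewise?

No. That dependence is established for the Bacillus protein on one sequence, with UDG and APE1 present.

What should she run?

She should compare Mn²⁺ alone with Mn²⁺ plus dGTP, adjusting from 10 µM, and score sealed and unsealed dRP-free products above a no-enzyme control. Much greater release with dGTP means her original assay missed activity, and she should then adopt the supplemented reaction.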